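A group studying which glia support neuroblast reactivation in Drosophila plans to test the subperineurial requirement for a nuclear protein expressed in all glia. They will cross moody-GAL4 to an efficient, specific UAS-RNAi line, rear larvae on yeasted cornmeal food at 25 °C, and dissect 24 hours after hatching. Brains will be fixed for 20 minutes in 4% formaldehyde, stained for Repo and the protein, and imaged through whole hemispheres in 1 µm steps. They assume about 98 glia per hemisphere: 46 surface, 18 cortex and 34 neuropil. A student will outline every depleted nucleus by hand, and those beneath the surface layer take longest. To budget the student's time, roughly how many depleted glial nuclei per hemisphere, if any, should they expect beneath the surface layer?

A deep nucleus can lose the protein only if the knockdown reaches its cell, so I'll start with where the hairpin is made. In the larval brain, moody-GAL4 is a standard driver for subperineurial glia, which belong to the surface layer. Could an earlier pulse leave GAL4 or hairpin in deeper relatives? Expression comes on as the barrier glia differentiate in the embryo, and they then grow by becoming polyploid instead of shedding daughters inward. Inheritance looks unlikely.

A deeper cell would not need to inherit anything, though, if it switched the driver on itself. Has anyone in the group counted which nuclei it labels at this age? Calling it a subperineurial driver records what people use it for, and does not show that it is silent elsewhere. Because every glial cell makes the protein and the hairpin is efficient, any deep glial cell with appreciable GAL4 is likely to join the student's workload.

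That is as far as I can get by argument. Whether such cells exist is known only from experiment, and on limited evidence: in brains 24 hours after hatching, it drives in nearly half of the neuropil glia as well as most subperineurial glia, and leaves cortex glia unlabeled. So I expect none of the 18 cortex glia and about 15 of the 34 neuropil glia to be depleted.

I would budget for roughly 15 slow, deep outlines per hemisphere on top of the surface work. The figure is approximate and may vary between stocks. A few whole hemispheres from moody-GAL4 crossed to UAS-histone-RFP, matched for age, food and temperature and stained for Repo, would show whether it holds for theirs.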